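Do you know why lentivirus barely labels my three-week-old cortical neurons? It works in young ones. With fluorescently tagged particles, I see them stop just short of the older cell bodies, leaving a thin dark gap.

That gap suggests a pericellular matrix coat is holding the virus off. By three weeks, cortical neurons have laid down hyaluronan and chondroitin sulphate proteoglycans, and this mesh could exclude lentiviral particles, which are about 100 nm across. Digesting it is both the test and the likely fix.

1. Dissolve bovine testicular hyaluronidase in culture medium on the day, and treat sister wells at a final 0, 10 or 30 U/mL. Higher doses can kill neurons. Protease-free chondroitinase ABC (0.1 U/mL for about two hours at 37°C) is another option, alone or combined.
2. Add your tagged particles and image over the next few hours. If matrix is responsible, the gap should narrow or vanish.
3. In parallel wells, add hyaluronidase and virus together, in conditioned medium without Polybrene. Leave both on for at least 48 hours and count the labelled fraction of NeuN cells at seven days.

Digestion helps less as cultures age, so rescue at three weeks may be partial. Tolerance is also uncertain at that age, so check death with propidium iodide and Hoechst.

If the gap persists, check that digestion worked using labelled hyaluronan-binding protein, as WFA only reveals a subset of coats. Then stain for an astrocyte membrane marker such as GLAST, since a thin glial sheet could look similar. If the gap closes but labelling stays poor, suspect an additional entry block and try another envelope, such as rabies G.

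Removing matrix can change excitability and plasticity, so use the mildest effective treatment and include an enzyme-only control. If you need the matrix intact, use the much smaller AAV, or transduce young cultures with an inducible lentivirus and switch it on at three weeks.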